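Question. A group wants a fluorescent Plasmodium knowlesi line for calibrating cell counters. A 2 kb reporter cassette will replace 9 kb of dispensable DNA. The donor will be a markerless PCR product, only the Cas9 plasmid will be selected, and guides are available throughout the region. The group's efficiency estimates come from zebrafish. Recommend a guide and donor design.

Model answer. The estimates and the job concern different organisms. Numbers gathered in one setting contain that setting's typical rates, and pull predictions toward them. Cast gelatin gels, for example, suggest far too much stiffness for gels printed in a particle bath, which are probably riddled with pores.

Zebrafish are the castings here, but their rate is the lower one. They would suggest that a single cut 4.5 kb from each arm is hopeless, and the simplest workable design would be discarded. In P. knowlesi the edited fraction actually declines slowly with distance, probably because cut parasites lack canonical end joining and seldom survive without the donor.

Longer arms should therefore come before a second guide. At about this distance, limited evidence suggests that going from 400 to 800 bp raises the edited share from about a seventh to about a half. Use one central guide and 800 bp arms, fused to the cassette one at a time with nested primers. Measure fluorescence after recovery, since early signal includes unintegrated donor, and genotype 8 to 12 clones.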